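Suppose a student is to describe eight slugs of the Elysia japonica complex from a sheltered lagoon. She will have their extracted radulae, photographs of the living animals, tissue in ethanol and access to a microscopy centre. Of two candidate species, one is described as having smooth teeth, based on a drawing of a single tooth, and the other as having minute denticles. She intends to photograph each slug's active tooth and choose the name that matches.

Question 1. If an active tooth looks smooth, what can she conclude about that radula?

She can conclude only that this edge shows no denticles in this view. In E. aowthai, which belongs to the same complex, one radula can bear both smooth and finely denticulate teeth. Denticles can be present on an older, descending tooth while the active tooth appears to lack them, although that observation comes from very little material and its frequency is unknown. Switching to another standard position would not help, because denticles are also reported to occur irregularly, with older teeth sometimes looking smoother. Wear, differences in tooth formation and artefacts of preparation or viewing are all possible explanations, but none is established.

Question 2. How should she examine and record each specimen?

She should use scanning electron microscopy, since light microscopy shows such denticles poorly or not at all. Drying the radula, coating it with gold and viewing it at 15 kV works. She first takes an overview so that she can place each tooth relative to the active one. Next she compares the active cutting edge with those of the descending teeth. If both states appear, she describes and illustrates both, giving their positions. If all look smooth, she inspects every clean, intact edge in view, in the ascending as well as the descending limb, and states her coverage before scoring the radula smooth. A single clearly denticulate tooth proves that the slug makes denticles, whereas a handful of smooth ones cannot prove the opposite.

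Question 3. Would finding denticles settle which name to use?

It would not. The description of smooth teeth rests on one tooth and is therefore unconfirmed, and denticulation alone should not separate species in this complex anyway. She should choose the name after also comparing tooth tips, the pericardium, the dorsal sinuses and DNA.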